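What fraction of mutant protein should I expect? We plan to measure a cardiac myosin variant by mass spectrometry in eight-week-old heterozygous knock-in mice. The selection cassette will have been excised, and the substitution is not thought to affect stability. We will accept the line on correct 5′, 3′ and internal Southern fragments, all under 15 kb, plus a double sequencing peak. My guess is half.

The familiar concern is a cassette dampening expression, but yours will be gone.

Your guess rests on four observations that a single hidden condition could all produce. When that is so, the fourth adds little to the first. A yeast mutant that bursts without osmotic support, succumbs to a wall-targeting drug and signals constant wall stress seems to have a weak wall three times over, yet retained glycerol can explain everything.

Your hidden condition would be a tandem duplication extending past the restriction sites. The targeted chromosome would carry both a mutant and a normal copy, and the extra normal band and base would merge with those from the other chromosome. Only one gene copy in three would be mutant, so half could be an overestimate, and you might blame the shortfall on protein turnover. Nobody can predict the exact protein fraction from that ratio, and how often such duplications arise is unknown.

Expect about half only once you have shown replacement, which those blots and traces cannot do. Run quantitative PCR on a sequence shared by both alleles near the mutation, with an unlinked reference. Copy number is 2 × (target/reference in the carrier) ÷ (target/reference in wild type). Two supports a clean heterozygote. If you get three, sequence the genome, preferably from a homozygote, and measure what that allele makes before interpreting the hearts.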